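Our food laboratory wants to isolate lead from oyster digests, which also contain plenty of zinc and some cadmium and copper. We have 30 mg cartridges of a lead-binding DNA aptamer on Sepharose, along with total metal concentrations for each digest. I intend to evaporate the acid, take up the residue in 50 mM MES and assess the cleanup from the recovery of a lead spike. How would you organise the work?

Analysts commonly choose a mild buffer and trust spike recovery, but in MES the DNA and support retain divalent metals with little discrimination. Lead recovery can look excellent while other metals travel with it.

Use 5 mM MgCl₂ at pH 6.0 to suppress this binding, starting with standards containing 30 ng of each metal. Run an aptamer cartridge beside one bearing poly-T. At 4 °C, give each 5 mL of medium, 1 mL of sample in that medium and a 5 mL wash. Release the lead at room temperature using 3 × 250 µL of 1 mM EDTA, pH 6.0, stopping seven minutes per portion.

Track each metal through all fractions. Look for about 80% of the lead in the aptamer eluate, about 10% in the poly-T eluate, and less than 15% of the zinc and cadmium. Copper binds both sorbents and stays with lead.

Performance with oyster digests is not established. Repeat both cartridges with spiked digest in the magnesium medium, readjusted to pH 6.0, because the digest's own salts may alter selectivity.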